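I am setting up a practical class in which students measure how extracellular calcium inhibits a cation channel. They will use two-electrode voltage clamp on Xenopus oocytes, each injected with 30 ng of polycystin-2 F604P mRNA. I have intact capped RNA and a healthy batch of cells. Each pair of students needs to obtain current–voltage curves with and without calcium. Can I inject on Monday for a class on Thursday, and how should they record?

The usual first choice is a two- or three-day incubation, and it suits your class. That schedule fails with wild-type polycystin-2, which can look silent at days 3–5 and calls for about 90 ng and seven days. Your construct is the gain-of-function mutant F604P, which gives current on the ordinary schedule, and your exercise requires no inference about wild type.

1. Inject 30 ng on Monday, along with water controls and spares. Do not raise the dose, because 60 ng of this mutant can kill most oocytes by day 5.
2. Keep the cells in ND96 with antibiotic at 16–18 °C, and test a few on Thursday morning.
3. Have students start in buffered 100 mM NaCl without added calcium. They should hold at −50 mV and apply 400 ms steps from −100 to +100 mV in 20 mV increments.
4. Have them repeat with 2 mM calcium, wash it out, and plot the end-of-step currents beside those of the controls.

Ask them to label their curves as F604P, and keep your Thursday booking.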